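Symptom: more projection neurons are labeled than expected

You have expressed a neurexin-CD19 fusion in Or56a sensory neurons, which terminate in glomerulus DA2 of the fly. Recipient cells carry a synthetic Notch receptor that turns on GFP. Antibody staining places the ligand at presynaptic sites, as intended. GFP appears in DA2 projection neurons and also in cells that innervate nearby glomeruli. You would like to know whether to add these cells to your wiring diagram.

**Likely cause.** Suspect the targeting domain. Neurexin fusions can produce false partners even when strongly enriched at active zones, probably because the remaining ligand activates receptors wherever membranes touch. Syntaxin, Dpr10 and DIP-gamma fusions have the same weakness. Restaining will not resolve it, since both selective and unselective ligands can be visible along axons.

**Remedy**

1. Make the extra cells identifiable. Limit the receptor to projection neurons from many glomeruli, excluding local interneurons whose branches would obscure the view. Use membrane-bound GFP.

2. Run the deciding test. Count GFP-positive uniglomerular neurons whose dendrites are outside DA2, and do the same in siblings without the donor driver. Discard a ligand that gives more than this background. Keep multiglomerular cells out of the count and record them separately, as some may be true targets.

3. Replace a failed ligand with both a neuronal synaptobrevin fusion and a syndecan fusion. The extracellular part of CD19 goes after synaptobrevin's transmembrane segment or on syndecan's amino terminus. Pair them with a receptor bearing the neuroligin intracellular domain, and put each through step 2.

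4. Confirm that you still recover roughly the known number of DA2 projection neurons. If you do not, stain for the receptor's tag, because weak expression may hide real partners.

5. Try two ligand copies as well as one. The higher dose can reveal missed partners, but it must pass step 2 again.

6. Record, for both replacements, the proportion of hemispheres in which each cell type appears. They need not agree. In some circuits syndecan collects in cell bodies, finds fewer targets and labels the donors themselves.

**If doubt remains.** These recommendations rest on overexpressed constructs in a handful of glomeruli, and not every lab sees the same behavior. Check with your own non-partner count, and repeat it for any new design or circuit. Draw a new connection as provisional until paired recordings or electron microscopy support it.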